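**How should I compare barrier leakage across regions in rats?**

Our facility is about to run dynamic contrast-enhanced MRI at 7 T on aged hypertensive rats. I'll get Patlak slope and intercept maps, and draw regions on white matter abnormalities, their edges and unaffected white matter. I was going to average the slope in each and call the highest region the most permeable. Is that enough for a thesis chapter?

**Best answer**

That tells you where most agent leaks per volume of tissue. When leakage is slow compared with blood flow, the slope is approximately permeability times vessel surface per tissue volume, so a region can come top simply by having more vessel wall.

In elderly humans from the general population at 3 T, the slope and the intercept (plasma volume, vp) increase together from normal-appearing white matter to lesions, and towards the ventricles. Even human results are mixed between labs, with lesion vp sometimes lower in small vessel disease. For rats at 7 T, you need to find the pattern in your own scans.

Here is a workable approach:

1. **Match the locations.** Place the unaffected region at about the same depth between cortex and ventricle as the abnormality.
2. **Extract both parameters.** Make one row per rat per region, containing slope and vp.
3. **Check the directions.** Plot each parameter across unaffected tissue, edge and abnormality, joining points from the same animal.
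4. **Estimate the raw contrast.** Use region as a fixed effect and rat as a random intercept.
5. **Estimate the adjusted contrast.** Add regional vp and leave everything else alone. Switching to an unpaired regression can remove significance by itself.
6. **Compare effect sizes.** If the regional difference moves materially, say that your conclusion hinges on adjustment.

Above all, don't treat step 5 as the true permeability result. Wider vessels carry more plasma per unit of wall, so higher vp need not mean more surface. The model could attribute a real permeability increase to vp. A vanishing difference therefore doesn't exclude leakier vessels, and a persisting one doesn't demonstrate them. That claim takes a separate surface estimate, such as one from vessel architecture imaging.

With the scans you've planned, build the chapter around regional leakage, and put vp, the raw contrast and the adjusted contrast in its main table.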